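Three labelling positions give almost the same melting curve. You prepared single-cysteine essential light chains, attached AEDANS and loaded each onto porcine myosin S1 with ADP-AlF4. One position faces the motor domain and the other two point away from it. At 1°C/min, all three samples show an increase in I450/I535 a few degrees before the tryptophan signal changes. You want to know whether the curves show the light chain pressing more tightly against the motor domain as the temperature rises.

The likelier cause is that the whole light chain comes off as the regulatory domain unfolds. A rising ratio looks like tighter packing, but AEDANS can emit at shorter wavelengths on the unbound chain than on S1. A change at one contact would also be unlikely to affect all three positions alike.

Start with the decisive control. Excite each labelled variant at 365 nm without heavy chain, and compare its peak with that of the corresponding unheated S1. An offset of around 5 nm towards the blue is plausible, but the supporting data are sparse, so measure every variant. Wherever the two spectra coincide, something besides release must contribute.

Next, ramp the unbound variants at 1°C/min. If they begin bluer and their ratios stay level, release fits your curves. To corroborate it, chill portions of heated S1, clear them at 140,000 g for 20 minutes and check the supernatants by electrophoresis. Expect only about half the light chain to remain once the heavy chain is gone, as aggregates may hold the rest.

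With those results, report probable dissociation ahead of motor-domain melting, without claiming whether the regulatory domain unfolds before or after the chain leaves.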